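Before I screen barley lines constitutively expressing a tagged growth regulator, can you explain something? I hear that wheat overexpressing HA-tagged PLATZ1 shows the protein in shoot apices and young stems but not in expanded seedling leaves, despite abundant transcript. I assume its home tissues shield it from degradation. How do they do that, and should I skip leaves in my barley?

The wheat pattern is real, and the proteasome does help keep the leaf protein undetectable. Shielding elsewhere is plausible, but faster synthesis in apices and stems would give the same bands, so I would not assume it. Your barley protein need not behave alike, either. Blot leaves beside the tissue where its native gene peaks, with positive and nontransgenic controls. If transcript-rich leaves are blank, blot their protoplasts after two and four hours in 50 µM MG132 or DMSO alone. Hold those lines meanwhile, then screen whichever tissue works.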